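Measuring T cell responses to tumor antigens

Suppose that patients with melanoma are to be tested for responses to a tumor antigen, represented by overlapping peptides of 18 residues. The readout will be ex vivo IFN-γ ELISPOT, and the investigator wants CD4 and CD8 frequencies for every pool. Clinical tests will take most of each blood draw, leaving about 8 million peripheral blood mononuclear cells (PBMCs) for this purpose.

Conventionally, the sample is halved, one subset is depleted from each half, and the beads are discarded along with half the useful T cells. A single anti-CD8 separation can supply both assays from half as much blood. With M-450 Dynabeads and known herpes simplex virus 2 responses, bead-bound CD8 cells produce about as many spots as CD4-depleted PBMCs. The converse fails, as bead-selected CD4 cells produce substantially fewer spots than CD8-depleted PBMCs.

The procedure has six steps.

1. Count the PBMCs. Add about five washed M-450 anti-CD8 beads for each expected CD8 cell, and mix for 20 minutes at 4°C.
2. Place the tube on a magnet and transfer the free cells to a tube for the CD4 assay. Confirm that CD8 depletion exceeds 95%, for example by flow cytometry.
3. Wash the retained cells twice and reserve them, with their beads, for the CD8 assay.
4. Suspend each fraction in 1 ml of medium per 5 million starting PBMCs. Plate 100 µl per well, which here gives sixteen wells per subset.
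5. Add each peptide to a final 3.3 µg/ml in CD8 wells and 0.33 µg/ml in CD4 wells.
6. Incubate for 24 hours, develop, and express counts per 500,000 starting PBMCs.

The two doses matter greatly. CD8 responses to peptides this long weaken or disappear at the lower one, with or without beads, whereas CD4 counts fall at the higher one. Extra antigen-presenting cells are not required for these peptides, although whole proteins need such cells in the well.

Equivalence is not established for tumor antigens or for responses near the detection limit. Before committing patient samples, prepare bound cells and CD4-depleted PBMCs from equal starting numbers in two or three known responders, including a weak one. Test replicates at 3.3 µg/ml per peptide beside matched DMSO-only controls. Adopt the single separation if background is low and the counts agree within replicate scatter, and retain two depletions if either condition fails.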